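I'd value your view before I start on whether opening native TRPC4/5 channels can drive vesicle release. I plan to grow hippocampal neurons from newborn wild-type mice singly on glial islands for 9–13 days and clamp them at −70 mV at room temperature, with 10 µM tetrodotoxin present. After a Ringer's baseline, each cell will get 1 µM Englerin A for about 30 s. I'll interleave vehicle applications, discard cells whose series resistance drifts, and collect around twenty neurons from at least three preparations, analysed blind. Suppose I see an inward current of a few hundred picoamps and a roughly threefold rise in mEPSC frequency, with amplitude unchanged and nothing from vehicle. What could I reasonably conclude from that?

With tetrodotoxin present, spikes aren't driving the extra events, and a frequency rise within seconds at unchanged amplitude points to more vesicle fusion. The vehicle runs cover solvent and perfusion artefacts.

Could Englerin A be acting somewhere else? It activates TRPC4/5 at roughly tens of nanomolar, so 1 µM is a saturating dose. Its recognised effects on other channels, such as L-type calcium channels, are mainly inhibitory and need micromolar or higher concentrations, which is the wrong direction to explain your result. A direct membrane effect would require a small, neutral compound at 1 µM to produce hundreds of picoamps of leak within seconds, which is unlikely. Meanwhile, hippocampal neurons express TRPC4/5, and opening those calcium-permeable cation channels predicts both observations. A Pico145 block would be good confirmation for a paper, but I'd expect it to agree.

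So you could reasonably conclude that these neurons have functional TRPC4/5-containing channels, and that opening them is enough to increase glutamate vesicle release about threefold without action potentials.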